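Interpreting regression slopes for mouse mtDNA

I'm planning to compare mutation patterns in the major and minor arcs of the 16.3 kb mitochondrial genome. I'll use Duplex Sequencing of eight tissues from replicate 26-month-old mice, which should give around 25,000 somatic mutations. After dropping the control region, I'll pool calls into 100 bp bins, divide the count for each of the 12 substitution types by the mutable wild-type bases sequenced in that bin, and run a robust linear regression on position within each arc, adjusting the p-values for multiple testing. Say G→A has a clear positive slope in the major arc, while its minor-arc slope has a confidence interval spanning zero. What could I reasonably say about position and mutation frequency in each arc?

A stretch rich in G offers more chances for G→A, so raw counts could follow base composition. However, you divide by the G bases actually sequenced in each bin, so randomly placed mutations would give a flat line. Bins with few Gs will simply be noisier.

The two arcs do differ in how precisely you can estimate a slope. The minor arc is less than half as long, so with similar scatter its standard error would be roughly three times larger. Its interval might include both zero and the major-arc slope, and claiming that the arcs differ would need a direct comparison, such as an arc-by-position interaction.

Provided the major-arc result survives your adjustment, you can say that G→A frequency per sequenced G rises with position along that arc in these pooled tissues from old mice, and give the increase per kilobase. In the minor arc, you detected no linear trend, and the confidence interval shows how large a gradient could still be present.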